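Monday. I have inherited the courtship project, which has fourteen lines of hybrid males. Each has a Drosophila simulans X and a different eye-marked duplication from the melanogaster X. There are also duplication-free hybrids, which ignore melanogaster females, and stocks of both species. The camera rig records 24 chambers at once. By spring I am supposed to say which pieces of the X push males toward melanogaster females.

Each score arises when a male weighs several cues and either courts or holds back. Melanogaster females probably present several redundant reasons to hold back. One duplication could alter his response to one of them, and I would still film nothing. I need F1 females, which carry 7,11-heptacosadiene but are rejected less firmly.

First I will breed them, confining melanogaster virgins a few hours old with twice as many week-old simulans males. I will pilot F1, simulans and melanogaster females with duplication-free hybrids and a few lines. I want F1 females to be courted sometimes but clearly disfavored. If melanogaster females draw appreciable courtship after all, I can simply use them.

Next I will confirm that hybrids with the whole melanogaster X favor F1 over simulans females. Otherwise my substitute may not measure the species difference.

Then I will split each line evenly between F1 and simulans females, counting a male as courting if he courts in at least three of 30 minutes. For 80% power to detect a gap of 25 to 30 percentage points across this many lines, I need roughly 80 males per target per line. That makes 2,240 males.

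My score is each line's fraction courting F1 females minus its fraction courting simulans females. I will look for positive values, using Fisher's exact test with Holm correction. The other lines must be my reference. Carriers may court less than half as often as duplication-free hybrids, perhaps because of the markers or the duplications, so ordinary lines could look shifted against that control.

Finally, I will test hits with simulans females perfumed with the pheromone or solvent alone. Support for this approach is thin, so I will also try overlapping duplications, knowing that the effect may not hold. I cannot exclude regions that score negative, since duplications miss recessive melanogaster alleles.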